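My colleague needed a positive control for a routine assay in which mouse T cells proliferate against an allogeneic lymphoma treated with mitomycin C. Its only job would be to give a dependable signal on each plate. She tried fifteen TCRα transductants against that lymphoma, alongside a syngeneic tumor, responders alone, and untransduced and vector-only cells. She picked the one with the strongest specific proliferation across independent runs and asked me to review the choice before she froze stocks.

Most people would take the strongest reproducible responder, and that is right here. Tumor-driven proliferation misleads when it is used to find killers, because T cells can kill without measurably dividing. That search calls for parallel stimulation with splenocytes of the tumor's MHC haplotype, followed by killing tests on hits from either assay. Her control only has to proliferate against this lymphoma, so she measured exactly the property she needs. I checked that its response significantly exceeded its own backgrounds and both control populations, and told her to freeze the stocks.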